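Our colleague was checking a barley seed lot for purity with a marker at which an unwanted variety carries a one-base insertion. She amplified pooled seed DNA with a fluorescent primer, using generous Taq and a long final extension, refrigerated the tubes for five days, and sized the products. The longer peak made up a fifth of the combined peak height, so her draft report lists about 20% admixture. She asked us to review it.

Pure seed could give this trace. Even when refrigerated, Taq can add a second untemplated base to A-tailed product, creating a longer peak that may eventually replace the true one. Generous enzyme and long extension encourage this, and reinjection cannot undo it.

She should reamplify alongside known pure seed and size aliquots immediately. The remainder should promptly be frozen at −20°C, or receive three volumes of formamide or EDTA to about 3 mM. Assays differ, so she should also refrigerate untreated pure-seed product for five days and see whether the longer peak appears.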